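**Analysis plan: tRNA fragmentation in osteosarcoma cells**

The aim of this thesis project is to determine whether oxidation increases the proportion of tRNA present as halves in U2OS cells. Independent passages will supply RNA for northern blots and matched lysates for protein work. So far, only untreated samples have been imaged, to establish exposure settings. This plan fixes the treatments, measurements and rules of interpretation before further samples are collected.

A conventional design would compare arsenite with vehicle and assign the difference to oxidation. That inference is unsafe, because both cleavage and RNase release under arsenite persist in the antioxidant N-acetylcysteine (NAC). Substituting hydrogen peroxide would risk a false negative.

**Treatment.** Cells will receive 100 µM menadione for 2 hours before RNA extraction. High yield requires RNases to dissociate from the inhibitor RNH1 and oxidation to suppress RTCB, a ligase thought to reseal cut tRNA. Menadione meets both requirements, arsenite only the former, and peroxide only the latter. Supplementary arsenite adds no yield and will be omitted.

**Controls.** Each passage will include vehicle, 5 mM NAC, and menadione plus NAC. A non-thiol antioxidant will also be tested, since NAC may consume menadione directly.

**Primary outcome.** For tRNA-Gly-GCC and initiator tRNA-Met, we will divide the 5′ half signal by the sum of half and full-length signals. An increase will be attributed to oxidation only if NAC eliminates it, as expected, and the second antioxidant confirms the rescue.

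**Secondary outcomes.** Precursor tRNA-Tyr fragments will indicate RTCB inhibition. To assess release, cells will express C-terminally His-tagged angiogenin for 48 hours before stress. Anti-His immunoprecipitates from cytoplasmic lysate will be blotted for both proteins, and a reduced ratio of RNH1 to angiogenin will count as release.

**Separating the events.** Additional cultures will receive 500 µM arsenite, 1 mm peroxide in millimolar terms (1 mM), or both for 2 hours. The combination is predicted to exceed either agent.

**Validation and scope.** Support is limited to single doses in one line, and laboratories disagree, so a preliminary run will check these responses. Precursor fragments alone will suggest continued RNase inhibition, and modest halves alone will suggest continued ligation. Either pattern will prompt titration of dose and duration. We will not claim angiogenin dependence without depleting it, or claim that arsenite involves no redox chemistry.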